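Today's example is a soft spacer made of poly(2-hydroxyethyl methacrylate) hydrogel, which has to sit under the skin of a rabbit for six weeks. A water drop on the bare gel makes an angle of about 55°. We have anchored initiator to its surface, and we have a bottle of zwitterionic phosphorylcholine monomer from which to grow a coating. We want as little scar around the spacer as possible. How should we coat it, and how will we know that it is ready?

Most of you would grow polymer until the drop spreads flat. However, a brush micrometres thick can roughen a gel and provoke a capsule several times thicker than no coating would. The roughness probably outweighs the benefit of hydration.

Keep the chains short by adding free, sacrificial initiator to your atom transfer radical polymerization. The number of repeat units is roughly conversion × [monomer]/[free initiator], so 500 mM monomer with 50 mM free initiator gives about ten at high conversion. That is only a few nanometres of coating, yet it can prevent encapsulation.

Your drop will look much as it did before, so confirm the graft by detecting surface phosphorus. Then scan bare and coated spacers on an optical profilometer with identical settings. The coated ones should be no rougher. If they are severalfold rougher, start again with more free initiator.

This advice rests on limited mouse evidence, and roughness has not been isolated as the cause. Give some rabbits bare spacers, and compare capsule frequency, thickness, and collagen per area.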